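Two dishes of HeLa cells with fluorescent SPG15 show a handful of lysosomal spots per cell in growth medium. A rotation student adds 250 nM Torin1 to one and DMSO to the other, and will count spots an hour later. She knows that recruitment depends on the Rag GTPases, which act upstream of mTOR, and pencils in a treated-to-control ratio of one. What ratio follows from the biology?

Begin with what the Rags do physically: they anchor mTORC1 and also support AP-5/SPG11/SPG15 recruitment. A downstream kinase can therefore interfere just by staying put.

Suppose that available sites = total sites − sites blocked by mTORC1. Starvation releases mTORC1, but Torin1 traps it, enlarging the blocked term. Fewer sites mean fewer spots, so mean Torin1 count / mean DMSO count should fall below one.

Expect mostly cytosolic SPG15 within the hour, the reverse of starvation. Blocking is a hypothetical explanation, so check its premise by staining for mTOR on LAMP1-positive organelles.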